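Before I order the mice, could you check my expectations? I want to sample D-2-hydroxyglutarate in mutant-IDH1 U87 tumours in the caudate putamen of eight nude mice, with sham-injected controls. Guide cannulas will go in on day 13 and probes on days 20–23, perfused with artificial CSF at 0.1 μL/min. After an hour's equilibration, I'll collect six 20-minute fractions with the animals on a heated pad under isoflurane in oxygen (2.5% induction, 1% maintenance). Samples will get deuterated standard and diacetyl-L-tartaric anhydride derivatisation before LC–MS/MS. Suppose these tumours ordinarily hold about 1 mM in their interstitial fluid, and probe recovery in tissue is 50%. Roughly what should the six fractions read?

Half of 1 mM is 0.5 mM, so that is my starting expectation. Each fraction is 2 μL and would contain about 1 nmol of D-2-hydroxyglutarate, which is ample for LC–MS/MS.

Could isoflurane move that much? It alters cerebral blood flow, interstitial volume and some metabolites, notably lactate. To undo the estimate, though, it would have to change this particular pool severalfold during about three hours. Mutant IDH1 makes D-2-hydroxyglutarate continuously, without depending on neuronal firing, and the tumour holds a large reservoir that turns over fairly slowly. Your mice are warm, oxygenated and on a light maintenance dose. Changes in fluid volume or clearance might plausibly shift readings by ten or twenty percent, which would leave a rough prediction intact. Your 50% recovery already allows for diffusion through tissue.

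So the simple calculation holds. Expect all six fractions to read roughly 500 μM and stay fairly level, corresponding to about 1 mM after correction for recovery, with the shams far lower, at a few micromolar or less.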